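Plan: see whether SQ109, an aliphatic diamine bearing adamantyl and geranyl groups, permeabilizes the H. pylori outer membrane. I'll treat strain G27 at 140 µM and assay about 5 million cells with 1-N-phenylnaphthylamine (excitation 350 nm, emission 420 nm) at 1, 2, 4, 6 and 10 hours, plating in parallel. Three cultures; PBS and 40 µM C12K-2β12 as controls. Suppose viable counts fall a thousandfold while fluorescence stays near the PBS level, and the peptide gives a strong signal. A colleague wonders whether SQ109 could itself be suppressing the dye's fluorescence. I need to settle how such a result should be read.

Read this result as killing by SQ109 without detectable outer membrane permeabilization over the 10 hours. Suppression of the dye's fluorescence is not a plausible explanation for the flat signal.

NPN fluoresces weakly in water and strongly once a damaged outer membrane lets it reach a lipid environment. To hide a response like the peptide's, SQ109 would have to remove nearly all of that increase, either by absorbing the light or by quenching the excited dye.

Absorption is excluded by its structure. The adamantyl cage and diamine linker are saturated, and the two double bonds of the geranyl group are not conjugated. Nothing in the molecule absorbs appreciably at 350 or 420 nm, so it can neither act as an inner filter nor accept energy from NPN.

Collisional quenching in solution is also too small. Even at a diffusion-limited rate of about 10¹⁰ per molar per second, with a dye lifetime of roughly 10 ns, 140 µM would remove only around 1–2% of the signal. SQ109 will be more concentrated in membranes, but it would still need an efficient quenching mechanism there. Amines can quench some dyes by donating an electron, but SQ109 is largely protonated near neutral pH, and NPN is itself an electron-rich aromatic amine and a poor acceptor. Nor does NPN depend on a specific binding site from which the drug could displace it.

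The rest of the design supports the negative result. The peptide shows that this number of cells gives a strong signal when permeabilized, the thousandfold fall in counts shows that SQ109 was active, and five time points cover the period of killing. Report that SQ109 at 140 µM kills G27 without measurably increasing outer membrane permeability to NPN, so gross disruption of that barrier is unlikely to be how it kills.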